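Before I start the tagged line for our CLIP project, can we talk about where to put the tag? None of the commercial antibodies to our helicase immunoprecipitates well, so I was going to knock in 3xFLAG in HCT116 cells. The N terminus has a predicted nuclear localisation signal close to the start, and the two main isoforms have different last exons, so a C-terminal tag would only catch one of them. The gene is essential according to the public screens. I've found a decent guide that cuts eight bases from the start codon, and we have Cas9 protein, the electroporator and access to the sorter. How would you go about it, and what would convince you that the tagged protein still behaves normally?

I'd tag the N terminus, which catches both isoforms provided they share that start codon. FLAG usually leaves a nearby localisation signal working, but it is acidic, so add a short flexible linker.

1. First, transiently express the tagged cDNA and check that it's nuclear. If not, try a longer linker or V5.
2. Electroporate Cas9 RNP with a single-stranded donor carrying 40 to 50 base arms, inserting directly after the start codon and disrupting the guide site.
3. Sort single cells, screen about 100 clones by PCR and sequence both alleles. Keep two or three homozygotes.

Normal growth in homozygotes is strong evidence, because the gene is essential. I'd also want parental protein levels and localisation (if an antibody detects it), both isoforms present and efficient FLAG immunoprecipitation. Recovering only heterozygotes warrants suspicion of the tag.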